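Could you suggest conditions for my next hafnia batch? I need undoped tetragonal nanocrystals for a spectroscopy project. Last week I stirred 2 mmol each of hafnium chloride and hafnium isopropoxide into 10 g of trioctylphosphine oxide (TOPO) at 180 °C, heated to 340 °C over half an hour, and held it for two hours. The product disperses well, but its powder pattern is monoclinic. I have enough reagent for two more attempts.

The phase you see in diffraction depends on how hot the TOPO is when the precursors enter. Gradual heating gives monoclinic rods, probably because crystals nucleate on the way up. Keep your amounts, but premix the dry solids in a glovebox and bring the degassed TOPO alone to 340 °C under argon. Working behind a shield in the hood, tip them in all at once with vigorous stirring and an argon counterflow. Expect tetragonal dots, and confirm them by diffraction. Adding at 390 °C keeps that phase and makes them slightly smaller.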